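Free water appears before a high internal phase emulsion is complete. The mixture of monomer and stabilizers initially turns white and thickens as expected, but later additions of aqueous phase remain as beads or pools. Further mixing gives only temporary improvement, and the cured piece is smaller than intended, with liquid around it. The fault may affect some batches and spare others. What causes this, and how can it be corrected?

Most likely, water is being added faster than the mixer can incorporate it. As the emulsion thickens, the impeller carves out a cavity and leaves the rest unmixed, so small differences in technique decide which batches fail. Add dropwise over 20 to 30 minutes, slowing for the last third, with a wide overhead paddle at about 300 to 500 rpm. Keep vessel, batch size and paddle height constant.

Next comes too little effective stabilizer to cover the growing droplet surface, especially if pools return after remixing. Relative to the oil phase, try about 20 wt% Span 80, 10 wt% PGPR or 3 to 5 wt% well-dispersed hydrophobic particles. Particles can adsorb surfactant and change wettability, so when using both, keep their ratio fixed. If you premix particles with a little surfactant, try adding it, diluted in monomer, just before the last third of the water instead. This doesn't suit every system, so compare both orders. If a centrifugal mixer won't emulsify a particle recipe, try shaking.

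If failures follow a particular bottle or warmer conditions, suspect stabilizer variation or coalescence. Use fresh stock, emulsify at room temperature and include about 1 wt% calcium chloride in the water.

To distinguish these, split a failing batch, remix both halves thoroughly and add extra stabilizer to one. If both hold for 30 minutes, mixing was responsible. If only the supplemented half holds, stabilizer was short. If neither does, check materials, temperature and order of addition.

Should pooling persist, lower the water fraction by five percentage points. Avoid curing over free water, which accounts for the missing volume.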